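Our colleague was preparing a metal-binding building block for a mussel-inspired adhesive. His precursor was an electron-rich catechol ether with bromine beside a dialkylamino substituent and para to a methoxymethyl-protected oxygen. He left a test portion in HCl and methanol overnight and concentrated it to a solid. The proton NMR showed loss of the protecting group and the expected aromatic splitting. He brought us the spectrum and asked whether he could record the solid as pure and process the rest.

Signing off on that spectrum could label a mixture as a pure aryl bromide. HCl can exchange bromine for chlorine on such a ring, leaving the aromatic splitting pattern unchanged, and it can also replace bromine with hydrogen. He should obtain an LC-MS trace. A 3:1 pair 44 units under the product's ⁷⁹Br ion marks the chloride, while a signal 78 under, lacking a halogen pattern, marks debromination.

For the remaining material, he should switch to HBr before experimenting with shorter or colder reactions. Bromination appears to be reversible here, and matching the counterion allows liberated bromine to regenerate the intended compound.

Each millimole of free base needs 10 mL of dry methanol, chilled to −60 °C, followed by gradual addition of 0.30 mL of acetyl bromide. He should stir for 30 minutes, continue for about 12 hours at room temperature, confirm conversion and collect the hydrobromide by vacuum evaporation. Its bromide content must be measured before he calculates a yield. These conditions have not been widely tested, so another small portion should come first.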